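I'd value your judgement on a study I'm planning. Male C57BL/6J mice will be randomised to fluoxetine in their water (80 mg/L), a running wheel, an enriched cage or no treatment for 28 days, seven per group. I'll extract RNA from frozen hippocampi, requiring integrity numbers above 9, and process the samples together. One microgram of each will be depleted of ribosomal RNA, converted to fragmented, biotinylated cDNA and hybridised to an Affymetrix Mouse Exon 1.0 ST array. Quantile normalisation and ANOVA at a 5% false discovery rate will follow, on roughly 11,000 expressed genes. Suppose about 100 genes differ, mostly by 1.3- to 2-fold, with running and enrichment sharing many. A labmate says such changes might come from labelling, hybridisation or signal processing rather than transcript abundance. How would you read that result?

I'd start by asking what this method expects of its material. It was built for intact mammalian RNA, with probes that match the transcripts, and quantile normalisation assumes that samples have much the same overall distribution of expression. Here the RNA is high quality, C57BL/6J is the mouse reference strain, and every sample is the same tissue. About 100 changes among 11,000 genes is under 1%, so the normalisation assumption looks comfortable.

Could labelling or hybridisation still invent the differences? Probes certainly differ in efficiency, and ribosomal depletion and cDNA synthesis favour some sequences. But each gene is compared with itself on the same probes, so consistent biases largely cancel, while variation between preparations mostly adds noise that the ANOVA already counts. An artefact would have to shift particular genes by 30% to 100% according to treatment, across randomised animals processed together. I see no likely route to that, unless processing order followed the groups. Background signal on arrays more often compresses fold changes than exaggerates them.

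I also wonder about the overlap, since running and enrichment are compared with the same controls. A few unusual control dissections, perhaps carrying extra choroid plexus, could create shared hits. That would leave a recognisable cluster of genes such as Ttr, driven by particular animals, and it is easy to check. With seven per group, it is unlikely to explain most of the list.

I would read the result as real, modest differences in hippocampal transcript abundance, with running and enrichment producing partly shared responses and roughly five false discoveries expected. Your labmate's explanation is unlikely for the set as a whole, although qPCR is sensible for any single gene that you build on. Because this is bulk tissue, the differences could reflect changed cell proportions as well as regulation within cells.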